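A hasty reader counts every extra fluorescent spot in a drug-treated cell as autophagy, the recycling process whose last step the drug blocks. With prolonged exposure, however, counts can change in mutants that have no autophagy, possibly because the drug upsets other processes.

A similar error arises when honey loses antibacterial strength after catalase has destroyed its peroxide. Catalase can also blunt a second antibacterial compound, methylglyoxal, by an uncertain route. In both cases, a difference is named after one process although several may produce it.

**Worked case**

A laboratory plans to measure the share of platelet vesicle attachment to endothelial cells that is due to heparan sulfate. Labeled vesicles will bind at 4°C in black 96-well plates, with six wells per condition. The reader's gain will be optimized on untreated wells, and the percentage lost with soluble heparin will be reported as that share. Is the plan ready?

The share is defined by a single inhibitor, so it will absorb whatever else that inhibitor does. Heparin corresponds to the drug or the catalase, and its additional binding partners to their unintended targets. The percentage may overstate the contribution or have the wrong sign. A shorter exposure can help in autophagy, but no equivalent adjustment is established for heparin, so the native molecule must be removed.

Heparan sulfate can impede the very attachment that heparin inhibits. Fibroblast vesicles can bind fibroblasts some 2 to 2.5 times better after either surface is digested. Results are inconsistent across laboratories, and the direction for platelet vesicles has to be measured.

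The plan therefore needs wells treated with heparinases I and III, initially 1.2 and 0.6 milliunits/mL for one hour at 37°C, beside mock and chondroitinase controls. Verify removal by immunostaining. Optimize the reader on digested wells, check linearity between 0.1 and 5 times control, and assign heparan sulfate's role from the digested-to-mock ratio.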